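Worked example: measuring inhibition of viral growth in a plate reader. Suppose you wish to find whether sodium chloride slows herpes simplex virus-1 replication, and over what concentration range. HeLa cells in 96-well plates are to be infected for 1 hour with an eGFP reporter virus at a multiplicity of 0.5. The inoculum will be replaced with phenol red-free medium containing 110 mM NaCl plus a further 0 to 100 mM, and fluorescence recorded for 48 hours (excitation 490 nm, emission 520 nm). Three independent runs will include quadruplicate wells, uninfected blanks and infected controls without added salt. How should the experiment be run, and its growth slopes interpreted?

Your reader measures accumulated fluorescent eGFP, so it is worth asking whether salt could dim the protein without affecting the virus. Unlike some yellow variants, eGFP is fairly insensitive to chloride at cytoplasmic pH. Dimming would need substantial acidification or enough reactive oxidant, such as hypochlorous acid, to damage much of the cell's eGFP. Neither is likely in buffered HeLa cultures, which lack a neutrophil's capacity to make that oxidant. Quenching is therefore a poor explanation for a large, dose-dependent fall in slope.

Osmotic stress matters more. An extra 100 mM NaCl adds roughly 200 mOsm/kg, which can slow translation and cell growth. HeLa cells generally adapt to the lower additions, but the top doses may cost you some cells. Measure viability in uninfected wells across the series, and include osmotically matched sorbitol if you want to attribute the effect specifically to NaCl.

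Run it as planned, using evenly seeded monolayers and additions in 20 mM steps, giving totals of 110 to 210 mM. Adding salt after adsorption keeps initial infection comparable. At a multiplicity of 0.5, about 40% of cells start infected, so the signal will reflect both expression in those cells and later spread. Maintain 37°C, CO2 and humidity, fill the edge wells with buffer, and read every hour or two at a fixed, unsaturated gain. Subtract time-matched blanks, fit the steepest sustained rise in each curve, and express that slope relative to the same run's no-added-salt control, noting any delay separately.

You can read a dose-dependent fall in slope, where viability is preserved, as slower viral replication, and report the range and half-maximal concentration as added NaCl. I would expect the clearest inhibition in the upper half of the series. A plaque titration at one or two inhibitory doses will show how that translates into infectious yield.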